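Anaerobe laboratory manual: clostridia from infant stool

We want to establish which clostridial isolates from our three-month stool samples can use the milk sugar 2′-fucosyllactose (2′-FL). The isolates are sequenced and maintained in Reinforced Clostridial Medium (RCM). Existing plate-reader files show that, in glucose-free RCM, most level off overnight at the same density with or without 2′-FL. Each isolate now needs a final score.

1. Review each genome first for intact GH95 fucosidase, a secretion signal and a complete fucosyllactose transporter. Secreted GH95, or GH95 plus transporter, suggests a misleading medium. Intracellular GH95 alone does not.
2. **Run yeast-Casitone medium alongside glucose-free RCM**, both with 1% 2′-FL. *Clostridium perfringens* can consume the sugar in the former while appearing negative in the latter. Whether other species do so needs testing.
3. Include no-sugar, glucose, uninoculated and known-user controls per medium, because backgrounds differ. Glucose growth cannot validate a negative, as it needs no fucosidase.
4. Record 48 hours of growth to allow for lags. Calculate curve area with sugar minus area without, and weigh it against replicate spread.
5. Chromatograph every supernatant beside 2′-FL, lactose and fucose standards to distinguish consumption from mere cleavage. Compare acetate and butyrate with no-sugar cultures to confirm fermentation.
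6. Score isolates individually. Substrate loss plus extra growth or acids means "user", with medium and extent stated. Intact sugar in both media, with the known user consuming it, means "use not detected" under those conditions. RCM curves alone leave negatives "undetermined".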